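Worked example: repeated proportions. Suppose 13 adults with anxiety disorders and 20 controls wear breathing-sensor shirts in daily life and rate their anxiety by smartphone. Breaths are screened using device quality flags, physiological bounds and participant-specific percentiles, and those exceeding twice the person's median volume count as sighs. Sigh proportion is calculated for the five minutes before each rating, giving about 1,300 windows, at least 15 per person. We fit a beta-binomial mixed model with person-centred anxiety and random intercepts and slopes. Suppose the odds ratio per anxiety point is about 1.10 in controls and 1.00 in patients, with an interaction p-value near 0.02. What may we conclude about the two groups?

I first ask what differs between the groups besides diagnosis. Shirt fit and usual breath size might, but a constant calibration factor cancels against each person's median, and random intercepts absorb baseline sigh rates. To distort slopes, an error must track momentary anxiety differently between groups. Activity or speech could do that by producing large breaths, which limits causal interpretation, although nothing given shows such an imbalance.

Could a few artefactual windows create the interaction? They would have to survive three screens and cluster at unusual anxiety ratings in one group. The beta-binomial allows for overdispersed windows, reducing their pull among 1,300, while random slopes limit how much one odd participant can establish a group effect. I find that explanation unlikely.

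I would conclude that there is moderate evidence of a stronger within-person association between anxiety and measured sighing in controls. Their odds of a breath being a sigh rise about 10% per point above their usual anxiety, whereas patients show no detectable average change. The interaction tests that difference directly. It does not establish an exactly zero slope in patients, that they sigh less overall, or that the disorder causes the difference.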